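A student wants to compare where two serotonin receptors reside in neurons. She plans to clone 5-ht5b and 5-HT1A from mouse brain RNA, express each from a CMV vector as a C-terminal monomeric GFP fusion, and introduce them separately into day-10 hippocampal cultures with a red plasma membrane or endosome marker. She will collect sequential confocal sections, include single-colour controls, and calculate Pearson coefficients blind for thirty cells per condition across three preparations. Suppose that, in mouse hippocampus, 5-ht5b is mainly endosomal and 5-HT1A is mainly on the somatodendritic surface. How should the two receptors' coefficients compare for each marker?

With the endosome marker, 5-ht5b should give the higher coefficient, and with the plasma membrane marker, 5-HT1A should. Pearson coefficients measure how closely two intensities vary together, so 5-ht5b puncta will track labelled endosomes, while 5-HT1A will follow the outline of the soma and dendrites.

Could tagging or overexpression misdirect the receptors? Some extra protein may linger in the ER or Golgi, but reversing the ranking would require their sorting to be largely overridden. That is unlikely with the same monomeric tag, in a position GPCRs usually tolerate, in their native cell type. Receptor recycling and optical blur in thin dendrites will narrow the differences without changing their direction.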